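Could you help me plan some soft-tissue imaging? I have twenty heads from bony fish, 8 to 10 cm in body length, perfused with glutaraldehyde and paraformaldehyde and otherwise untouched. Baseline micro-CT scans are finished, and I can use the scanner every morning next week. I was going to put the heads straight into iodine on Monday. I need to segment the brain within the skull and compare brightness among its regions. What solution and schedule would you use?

Fish lenses absorb iodine so strongly that they harden the X-ray beam, which can make neighbouring brain look darker than it is. Going straight into stain could therefore create a false regional difference that survives calibration. The evidence is only observational and the error is of unknown size, but I would make lens removal Monday's priority.

1. **Remove both lenses.** Working on a moist head, open a short slit at the limbus, the border between cornea and sclera. Divide the suspensory ligament and accommodatory muscle, then raise the lens without dragging the eye. Keep each eye cup seated so that the optic nerve and brain are not displaced.
2. **Leave the cranium shut.** In fish this small, regularly refreshed stain gets in within days.
3. **Start a few heads first.** Give each 50 mL of aqueous 1% iodine plus 2% potassium iodide (w/v), stirred at room temperature and replaced every morning. Budget about four days.
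4. **Scan at each replacement.** Lock the settings, scan air and water too, and transform grey values g using HU = 1000 × (g − g_water)/(g_water − g_air).
5. **Check the eye region.** Register to your baselines and confirm that no streaks spread from the orbits.
6. **Follow penetration.** Place lines across the olfactory bulbs, telencephalon, cerebellum and medulla, clear of ventricles. Log boundary steepness, mean contrast with the cavity and the interquartile range inside the brain. A central trough may reflect understaining or myelination.
7. **Let the slowest region decide.** Once it is crisp, contrasts well and has a declining range, adopt that duration for the remaining heads.
8. **Measure regional shrinkage.** Use 100 × (initial width − final width)/initial width. As a tentative guide, unbuffered stain costs about a sixth of the width.

Interpret brightness cautiously even then, since the front of the brain can overstain while the back lags.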